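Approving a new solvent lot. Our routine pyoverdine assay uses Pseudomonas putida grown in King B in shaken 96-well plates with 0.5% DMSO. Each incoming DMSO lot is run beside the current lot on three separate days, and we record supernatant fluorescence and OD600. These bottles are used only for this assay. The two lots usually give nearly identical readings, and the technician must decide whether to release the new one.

1. Confirm what the approval covers. Wells can restrict pyoverdine production and hide inhibition, so a negative result needs retesting in well-aerated flasks when it must hold beyond plates. This solvent will be used only in the format in which it was tested, so proceed with the plate data.
2. Subtract the cell-free blank for each lot, because impurities can contribute fluorescence of their own.
3. Divide each corrected reading by OD600, so that a difference in cell density is not mistaken for a difference in production. Check that growth itself also agrees.
4. Average the wells for each day and calculate R = normalized new-lot signal / normalized current-lot signal. Obtain a confidence interval across days, because wells sharing an inoculum are not independent.
5. Release the lot if the whole interval lies within the assay's acceptance limits. Repeat the run if it crosses a limit, since an imprecise result cannot establish agreement.
6. Label the bottle "Approved for the P. putida King B microplate assay," so that later users know what was checked.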